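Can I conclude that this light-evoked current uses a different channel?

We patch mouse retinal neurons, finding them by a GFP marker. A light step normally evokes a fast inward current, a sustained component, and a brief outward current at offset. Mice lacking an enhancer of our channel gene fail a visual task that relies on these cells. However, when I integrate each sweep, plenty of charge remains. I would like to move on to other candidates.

Best answer: Regulatory mutants can fail a task while their neurons still make some of the protein. Your remaining current could thus pass through the very channel you want to dismiss.

Patch a sequence-confirmed null alongside the enhancer mutant and wild-type littermates. Use the wild-type sweeps to define onset, sustained, and offset windows. For each, subtract baseline from mean current, taking the baseline before the step for the first two and just before light-off for the last. Integrating everything lets inward and outward currents cancel and hides which component changed.

Check your marker as well. If its promoter depends on the channel gene, null cells may be faint, and choosing bright ones would bias your sample. Identify animals by genotype and allow longer camera exposures, treating controls identically.

A component missing in the null supports a requirement, provided a normal one would exceed recording noise. Components that survive there justify looking at other candidates. If the alleles differ, leftover expression is only one explanation. Upstream neurons and strain background are others, and cell-specific rescue would help distinguish them.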